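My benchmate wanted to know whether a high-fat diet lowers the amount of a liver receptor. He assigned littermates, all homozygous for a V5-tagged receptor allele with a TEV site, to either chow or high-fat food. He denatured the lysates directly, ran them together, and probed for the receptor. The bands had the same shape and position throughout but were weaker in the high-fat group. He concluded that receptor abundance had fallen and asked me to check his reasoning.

Every mouse in this comparison carries the same tagged receptor. That matters because tags mislead when one side of a comparison has a tag and the other lacks it. Even a small one can smear a band and mimic a loss of protein. In that situation, both genotypes should be run with and without protease, with abundance read from the cleaved samples.

Here, any effect of the tag on detection is shared by the two diet groups and cancels in their ratio. The matching band shapes give no reason to think otherwise. A TEV digest is unnecessary, and he was right to use a standard blot.

He should finish in the usual way. After confirming that the signals fall in the linear range, he should subtract background, normalize each whole band to total lane protein, and divide the high-fat mean by the chow mean. He should report that ratio with a confidence interval based on biological replicates. An interval below one supports his conclusion that the diet lowers receptor abundance in these mice.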